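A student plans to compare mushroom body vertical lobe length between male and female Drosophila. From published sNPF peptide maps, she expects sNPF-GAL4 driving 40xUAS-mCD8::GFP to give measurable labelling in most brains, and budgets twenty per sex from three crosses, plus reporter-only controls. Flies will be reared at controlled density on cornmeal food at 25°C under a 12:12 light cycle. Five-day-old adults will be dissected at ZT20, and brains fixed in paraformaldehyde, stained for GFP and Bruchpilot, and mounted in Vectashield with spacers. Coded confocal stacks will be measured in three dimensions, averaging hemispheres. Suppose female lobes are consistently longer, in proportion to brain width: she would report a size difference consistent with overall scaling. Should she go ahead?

Let's follow a fly to the microscope and see whether anything could change its lobe length. At ZT20 it is eight hours into darkness, so collection probably brings sudden light, anaesthesia and a short wait. That could alter neuronal firing and peptide release within minutes. However, we are measuring a bundle of many axons built during development, marked with a stable membrane protein. Its overall length is very unlikely to shift in that time, and both sexes receive the same handling.

Next we can ask whether the right cells will glow. Peptide maps don't guarantee a GAL4 pattern, since a driver may capture only part of a gene's regulation. Still, sNPF is abundant in Kenyon cells, including those forming the vertical alpha lobe, and the reporter is strong. Bruchpilot outlines the neuropil independently, so we would notice if faint GFP made a tip look short, or if we were confusing alpha with the neighbouring alpha-prime lobe. The reporter-only controls cover leaky expression. Expecting measurable labelling in most brains therefore seems reasonable.

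Once dissected, the brain meets fixative and mountant, which can shrink it somewhat. That affects absolute lengths, but we have little reason to expect a sex-specific distortion. Spacers protect against squashing, and measuring in three dimensions prevents a tilted lobe from looking shorter. Earlier in life, larval crowding and temperature could have changed brain size, but both are controlled.

Finally, females are generally larger, so longer lobes alone would not demonstrate a specialised sex difference. Her proposed reading respects that. If length rises in proportion to brain width, calling it consistent with overall scaling describes the result without claiming a mechanism.

I am fairly confident that none of these risks is large enough to mislead her. She should go ahead as planned and report that result as she proposes.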